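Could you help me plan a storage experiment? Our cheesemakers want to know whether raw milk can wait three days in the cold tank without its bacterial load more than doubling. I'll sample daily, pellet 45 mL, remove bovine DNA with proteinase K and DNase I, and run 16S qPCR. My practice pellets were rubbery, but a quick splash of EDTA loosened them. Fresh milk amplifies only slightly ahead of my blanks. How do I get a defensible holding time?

Your answer depends on a solid day-zero measurement, so first move the EDTA ahead of the centrifuge. The rubbery material is casein. Loosening it afterward looks successful, yet typically costs nearly two cycles, probably because what remains interferes with proteinase K.

Stir 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into each 45 mL sample just before processing, leaving the stored milk untreated. Then spin for 20 minutes at 4 °C and 13,000 × g. You should see no clot.

The benefit has not been widely confirmed, so try both orders on replicates of your fresh milk, with blanks and template dilutions. Settle this before day zero. Changing midway could create an apparent three- to fourfold rise, which exceeds your whole limit.

Calculate each day's fold increase as (1 + E)^(day-zero Ct − that day's Ct), where E is amplification efficiency. Repeat across several tank fills and find the last day consistently below twofold. Confirm with plate counts before advising the cheesemakers, since 16S copies are not viable counts.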